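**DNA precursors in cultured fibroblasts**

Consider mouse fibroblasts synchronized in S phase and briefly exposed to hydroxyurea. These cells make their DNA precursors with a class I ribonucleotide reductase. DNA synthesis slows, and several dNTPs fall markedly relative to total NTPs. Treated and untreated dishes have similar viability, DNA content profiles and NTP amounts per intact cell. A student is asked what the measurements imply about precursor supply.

The straightforward interpretation is correct: the measurements support restricted supply.

A pool reflects the balance between production and removal. When a drug slows replication but leaves the reductase active, consumption drops and dNTPs tend to accumulate. An apparent decline in that setting calls for caution, since it may come from dead cells losing nucleotides or from an increase in the NTPs used for normalization.

These fibroblasts, however, depend on a class I reductase, which hydroxyurea inhibits directly. Depletion is therefore the expected response. Their unchanged viability and NTP content also show that the ordinary normalization is sound.

For each dNTP, calculate R = (dNTP/ΣNTP in treated cells) ÷ (dNTP/ΣNTP in untreated cells). Read several values well below 1 as evidence of reduced supply, and present the absolute amounts beside them. No further correction is needed.

The four pools need not fall equally, and published patterns are not uniform. Check each nucleotide in replicate dishes before stating which is most affected in a particular cell line.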